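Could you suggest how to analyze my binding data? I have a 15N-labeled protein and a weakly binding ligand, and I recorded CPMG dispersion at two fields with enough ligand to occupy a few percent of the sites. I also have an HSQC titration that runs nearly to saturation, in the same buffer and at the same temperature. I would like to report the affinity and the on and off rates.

Fix the bound population from your titration, and let the bound state have its own R2. Get Kd from fast-exchanging peaks or lineshapes, then calculate pB = [S − √(S² − 4PL)]/(2P), where P and L are total site and ligand concentrations and S = P + L + Kd.

The standard fit floats pB and assumes equal R2 values. If the complex switches between conformations, its extra relaxation drives the fitted pB down, and Kd can come out about tenfold too high despite correct shift differences. Peaks that stay weak near saturation are the warning sign.

Fit both fields with the Bloch-McConnell equations, floating free and bound R2 per residue and field, one |Δω| in ppm per residue, and a shared kex. Then koff = (1 − pB)kex and kon = koff/Kd. Repeat across your Kd and concentration uncertainties.

Evidence on how often this matters is thin, so run the standard fit too. Compare its Kd, (1 − pB)(L/pB − P), with the titration value, and report both off rates.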